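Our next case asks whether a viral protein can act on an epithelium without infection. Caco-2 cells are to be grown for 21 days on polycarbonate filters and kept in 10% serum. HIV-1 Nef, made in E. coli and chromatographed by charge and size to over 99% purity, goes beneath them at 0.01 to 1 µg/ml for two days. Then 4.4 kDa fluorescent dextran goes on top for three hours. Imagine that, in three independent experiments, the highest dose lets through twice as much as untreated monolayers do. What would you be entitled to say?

The first alternative I would consider is endotoxin, since 99% protein purity says nothing about lipopolysaccharide, and serum supplies proteins that help present it. As a rough estimate, a preparation taken through two columns might contribute picograms to a few nanograms per ml at your top dose. Caco-2 cells, however, express little TLR4 and MD-2 and respond poorly to endotoxin, and there are no immune cells here to amplify the signal. Doubling flux within two days would probably take heavier contamination, so this is possible but not the leading explanation.

Dextran could also pass through gaps left by dying cells. A few gaps would suffice in a tight monolayer, so flux alone cannot distinguish cell loss from loosened junctions. That limits the mechanism you can claim, although either would be an effect on the barrier.

You could say that basolateral exposure to this recombinant Nef preparation at 1 µg/ml, roughly 40 nM, for two days doubles Caco-2 permeability to 4.4 kDa dextran without infection, and that Nef itself is the likeliest cause. An endotoxin measurement and a Nef-immunodepleted control would firm up that attribution, while viability and junctional staining would address the route. You could not yet say that this happens in patients, because the effective dose may exceed tissue concentrations and ordinary E. coli expression leaves Nef without its myristoyl group.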